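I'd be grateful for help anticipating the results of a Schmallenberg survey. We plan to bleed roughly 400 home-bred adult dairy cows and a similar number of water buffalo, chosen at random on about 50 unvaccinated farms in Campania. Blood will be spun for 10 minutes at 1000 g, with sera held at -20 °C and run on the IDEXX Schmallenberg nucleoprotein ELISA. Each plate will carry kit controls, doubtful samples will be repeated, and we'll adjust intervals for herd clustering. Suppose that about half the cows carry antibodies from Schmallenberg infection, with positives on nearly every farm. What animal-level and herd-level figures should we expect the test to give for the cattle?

This ELISA detects antibodies to the viral nucleoprotein, which commonly persist for years after infection. In unvaccinated, home-bred adults, maternal antibody is long gone, so a positive reflects past exposure on the farm. Your serum preparation and storage suit IgG well.

The nucleoprotein is conserved enough within the Simbu serogroup that antibodies to Akabane or Shuni virus could also react. To inflate your estimate appreciably, though, those viruses would have to have infected a fair share of your Schmallenberg-negative cows. Neither is known to be established in Italy, and home-bred animals will not have met them abroad, so cross-reaction is unlikely to matter here.

Expect an animal-level seroprevalence near 50%, or about 200 of 400 cows, perhaps slightly lower if some antibody levels have waned. A rough 95% interval would be 42–58%, depending on herd clustering. Herd-level prevalence should be close to 100%, roughly 90–100% in practice. With about eight cows per farm, you would miss fewer than 1% of herds at 50% prevalence, although an occasional low-prevalence herd could test negative.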